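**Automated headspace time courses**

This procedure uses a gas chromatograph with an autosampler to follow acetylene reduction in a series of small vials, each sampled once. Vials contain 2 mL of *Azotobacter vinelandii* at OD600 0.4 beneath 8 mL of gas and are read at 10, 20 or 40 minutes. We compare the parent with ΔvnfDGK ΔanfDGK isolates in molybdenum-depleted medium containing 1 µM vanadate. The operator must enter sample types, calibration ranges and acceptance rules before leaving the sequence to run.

1. **Enter the deletion isolates as active samples.** They can give parent-level ethylene despite lacking both alternative nitrogenases. They amass NifDK and keep the genes for making FeV-co, which plausibly enters that protein. Labeling them as blanks would make the software subtract real activity.
2. **Load separate controls.** Cell-free vials define background. Mo-replete cultures show normal Mo-enzyme activity, and ΔnifDK cultures show activity without NifDK.
3. **Use biologically stripped medium.** Clean preparation still leaves a few nanomolar Mo. Expose the medium to Mo-starved cells for one hour, spin them out, and filter it into polypropylene.
4. **Exhaust cellular stores.** Make three or more transfers with ammonium and no added Mo. Wash the cells and allow about eight hours at OD600 0.3 for derepression.
5. **Give parent and isolates one calibration.** Calculate ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A rate near 2 nmol/min/mL at OD600 1 predicts about 50, 100 and 200 ppm. Mo-replete vials need a range nearly ten times higher.
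6. **Program for small ethane peaks.** Expect about 0.6% of ethylene in parent and isolates alike. Use 500 µL on Porapak N at 60°C, reserving 50 µL for ethylene-only runs. Report absence only if 0.3% is detectable, which means 0.15 ppm at the first time point.
7. **Disable rules that assign enzymes from ethane.** A 2–3% threshold would miss this activity, and ethane does not establish that Vnf proteins are present. Investigate suspected mix-ups by PCR and immunoblots for NifDK, VnfK and VnfG.
8. **Save pellets for ICP-MS.** The target is under 0.7 pmol Mo per mL at OD600 1. At roughly 0.2 nmol ethylene/min per pmol, that explains less than a tenth of the expected rate.
9. **Run a short sequence first.** These settings have limited support and are untested without vanadium or in other species. Confirming the proposed cofactor requires vanadium-free controls and analysis of purified NifDK.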